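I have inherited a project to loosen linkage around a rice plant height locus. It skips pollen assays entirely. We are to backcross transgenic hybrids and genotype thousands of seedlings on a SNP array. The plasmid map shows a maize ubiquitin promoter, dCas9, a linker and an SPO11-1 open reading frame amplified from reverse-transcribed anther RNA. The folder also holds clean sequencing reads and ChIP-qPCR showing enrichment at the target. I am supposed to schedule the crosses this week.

The insert came from RNA, so it has no introns. That worries me, because a rice cDNA fusion under this promoter can be perfectly in frame and still fail to replace SPO11-1. Lost isoforms or intron-dependent expression might explain it, though neither is established. The ChIP tells me only that the protein binds, and counting seedlings will not help if it does nothing once there.

I will postpone the crosses and rebuild from the genomic gene. Next I need seeds from a spo11-1 heterozygote for callus. I will transform with the new fusion, the inherited one and dCas9 alone, pick out homozygous mutant regenerants, and compare seed set across independent events. I also want an anther blot showing intact fusion, since released SPO11-1 could account for rescue.

Only a rescuing construct goes into hybrids. If we later add a pollen prescreen, I will include mixed parental pollen to measure false recombinants.

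Rescue will not guarantee extra crossovers. The evidence is slim and other groups' outcomes conflict, so I will check against siblings carrying the fusion without guides.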